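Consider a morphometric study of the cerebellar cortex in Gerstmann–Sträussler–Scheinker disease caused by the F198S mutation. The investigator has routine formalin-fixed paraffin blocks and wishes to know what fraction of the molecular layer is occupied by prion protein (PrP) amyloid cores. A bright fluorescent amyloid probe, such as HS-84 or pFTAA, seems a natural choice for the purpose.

Neither probe is suitable for this measurement. Although both stain neocortical plaques in the A117V form of the disease, in fixed F198S cerebellum they leave the cores dark and label a collar of surrounding material. The collar's fluorescence probably comes from co-deposited amyloid-β (Aβ). It cannot be assigned to PrP simply because tau deposits are lacking.

Cores are instead demonstrated with thioflavin S in 8 µm sections. Since this dye also binds Aβ and may show collar and core as a single mass, two adjacent sections are immunostained. The first is exposed to 88% formic acid for 15 minutes at room temperature and stained with a mid-region PrP antibody, such as 3F4 at 1:500. Antibodies to either terminus fail to detect the cores. The second is stained for Aβ, for instance with NAB228 at 1:200.

The PrP immunostain serves for confirmation, as diffuse deposits make its area per plaque some twenty times greater. To obtain the fraction, sum the confirmed thioflavin S core areas, excluding collars with the aid of the Aβ pattern, and divide by the area of molecular layer examined. Report the collars separately.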